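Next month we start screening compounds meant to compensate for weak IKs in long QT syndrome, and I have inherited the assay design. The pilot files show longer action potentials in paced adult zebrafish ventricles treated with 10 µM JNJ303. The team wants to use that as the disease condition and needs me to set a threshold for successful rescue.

What would we be rescuing? Zebrafish Kv7.1/KCNE1 is nearly insensitive to this dose, so our hits might merely reverse an off-target action. Before setting any threshold, I need two things from the inducing drug. It must lengthen the stretch from 25% to 80% repolarization (APD80 − APD25) relative to vehicle. It must also prolong more strongly during steady IKr block, established with 10 µM E4031 for 30 minutes. JNJ303 is not known to do either. I will put chromanol 293B, which blocks the fish channel, through both checks as its replacement.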